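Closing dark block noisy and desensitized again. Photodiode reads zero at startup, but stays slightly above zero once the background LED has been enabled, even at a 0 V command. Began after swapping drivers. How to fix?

The new driver is most likely leaking current at 0 V, so your closing block has a dim background. Cut the LED current with a relay, or close a shutter, during dark blocks. Alternatively, trim the offset, or command slightly negative if the driver allows it, then recalibrate your dim backgrounds.

To confirm without tissue, enable the LED, return to 0 V, and block the light path. If the photodiode falls to zero, the light is real. If it doesn't, suspect an electrical offset or ground loop, and try powering the photodiode separately. Check the fix on its most sensitive range with the neutral density filters out, since rods can see light that it misses. If the glow persists, put the old driver back.

Then run a dark, background, dark sequence with your usual recovery time. If sensitivity still doesn't return, allow longer, and check for rundown with a recording of equal length in darkness.

Convert the residual light to R*/rod/s and flag every dark block recorded after enabling the new driver, including opening blocks for later cells.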